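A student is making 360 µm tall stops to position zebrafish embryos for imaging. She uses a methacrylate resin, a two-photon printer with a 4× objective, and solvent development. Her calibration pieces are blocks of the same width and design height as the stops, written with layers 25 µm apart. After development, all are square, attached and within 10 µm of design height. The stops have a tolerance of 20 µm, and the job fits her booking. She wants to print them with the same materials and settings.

**1. When would a height calibration be a poor guide to a tall print?**

It would be a poor guide if it came from isolated layers and were used to decide how far apart to stack them. With low-magnification optics, that can suggest a spacing several times too large. The layers overlap geometrically, yet the part may lose height, buckle or vanish in the developer, possibly because the overlapping regions are barely cured.

**2. Does that concern apply to her measurements?**

It does not. She measured complete stacks after development, at the size and spacing she intends to use. Their joins have already faced the solvent, and their heights fall within tolerance. She can take the measurements at face value.

**3. What should she do next?**

She should print the stops at 25 µm, leaving power, speed, line spacing, substrate treatment and development unchanged, and make the routine comparison of images before and after washing. Dividing her spacing by a further safety factor would lengthen the job and could make the stops too tall through overcuring.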